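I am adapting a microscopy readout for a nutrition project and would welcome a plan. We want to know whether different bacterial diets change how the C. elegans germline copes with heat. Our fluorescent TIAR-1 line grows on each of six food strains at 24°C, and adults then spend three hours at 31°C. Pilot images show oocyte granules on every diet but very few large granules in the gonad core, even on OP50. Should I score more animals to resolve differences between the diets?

Move the whole experiment to 20°C before increasing your sample. Development at 24°C nearly eliminates large core granules while sparing those in oocytes. Your OP50 baseline is therefore close to zero, leaving almost no room to see a diet reduce it.

1. Verify that your marker stays visible at 20°C. If it fades, use a TIAR-1 knock-in or CGH-1 antibody.
2. Rear every diet group at 20°C from hatching with ample food, and log the incubator's true temperature.
3. Pick mid-L4s by morphology, because diet can alter growth rate, and age them another 18–20 hours.
4. Give sealed plates with food three hours in a 31°C water bath, retaining unheated plates for each diet.
5. Photograph gonads without delay and grade core granules as large, small or absent, omitting perinuclear P granules.

The great majority of heated OP50 animals should now have large granules. Evidence for this rearing effect is narrow, so confirm it with OP50 plates grown at both temperatures. Measure embryo viability too, because a germline without these granules may still recover well.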